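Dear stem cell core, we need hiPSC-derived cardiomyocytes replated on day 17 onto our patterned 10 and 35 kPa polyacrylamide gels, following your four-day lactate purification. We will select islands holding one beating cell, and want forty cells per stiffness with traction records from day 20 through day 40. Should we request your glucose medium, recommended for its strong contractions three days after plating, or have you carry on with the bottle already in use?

Fibroblast overgrowth is what most clients ask about, but it has little bearing on islands holding a single beating cell. More relevant is the gap between what our recommendation covers and what you need. An option that wins over three days has not thereby won over three weeks, because slow costs have had no time to appear.

Glucose can carry such a cost. It gives larger cells, perhaps a fifth stronger on day 20, but they can then lose force and die earlier, most noticeably at 35 kPa. You would get an attractive first session and too few complete records. The reason is unsettled, though lactate-fed cells may benefit from more oxidative metabolism.

We suggest carrying on with the purification medium, which can sustain the cells to day 40 without any recovery in glucose. It is glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate. We will add 5 µM Y-27632 and 5% KnockOut Serum Replacement at replating. Remove both after 24 hours, then feed every two days. Only about a third may remain measurable on soft gels, so mark about 120 cells there. Experience elsewhere is mixed, so first take a small set in each medium to day 40 at both stiffnesses, to check the choice and learn how many more the stiff gels need.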